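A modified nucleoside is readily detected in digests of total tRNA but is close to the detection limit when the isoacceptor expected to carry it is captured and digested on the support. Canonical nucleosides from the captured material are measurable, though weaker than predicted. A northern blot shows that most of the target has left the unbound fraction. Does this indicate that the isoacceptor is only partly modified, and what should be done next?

Not yet. The likelier explanation is incomplete digestion on the support: the probe protects the region it pairs with, while exposed regions still yield canonical nucleosides. The northern shows depletion, but says nothing about digestion.

1. Check whether the probe covers the modified position, which would strengthen this explanation.
2. Split a capture. Digest half as before, and elute the rest twice in water at 75 to 80 °C for three minutes, separating it while hot.
3. Check the eluate's yield and purity on a denaturing gel. Scale up the input RNA if you have under about 100 ng, and wash more stringently if other RNAs appear.
4. Remove any leached probe with DNase, clean up, and digest with nuclease P1, then phosphodiesterase and phosphatase.
5. In both halves, normalise the modification to a canonical nucleoside and to another known modification outside the probe's footprint.

If the ratios rise after elution, protection was the problem. If all the signals rise together, one possibility is surplus beads, which can lower recovery from a small digest. Check by repeating with just enough to bind the probe. Put total tRNA through the same heating and digestion too, because labile modifications can be lost in handling.

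If the level stays low in pure, fully digested material, use calibrated standards to calculate moles per tRNA. Partial modification then becomes credible, although a value near zero may mean that other tRNAs supply the signal. RNase T1 mapping by LC-MS can then test the specific site.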